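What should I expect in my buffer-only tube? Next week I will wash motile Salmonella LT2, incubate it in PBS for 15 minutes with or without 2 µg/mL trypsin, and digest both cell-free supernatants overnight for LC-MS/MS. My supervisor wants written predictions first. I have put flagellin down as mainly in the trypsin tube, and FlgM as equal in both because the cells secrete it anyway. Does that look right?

Change the FlgM prediction. Expect it alongside flagellin in the trypsin tube, with little or none in the control.

Your reasoning assumes that secretion adds the same background to both tubes. However, washing removes what accumulated during growth, and a short stay in PBS may supply too little recoverable protein to detect. Trypsin can change that. It might increase export by damaging flagella, free cell-associated protein, or produce peptides that survive filtration better than intact FlgM. Nobody has settled which.

This matters because subtraction would then put a soluble protein on your surface list. Label hits as surface-anchored, secreted or cytoplasmic before comparing tubes, and describe trypsin-only FlgM as showing protease-dependent recovery. Keep the overnight digestion in both, since it makes incomplete digestion an unlikely reason for an empty control. Check that FlgM does not simply follow ribosomal proteins and elongation factor Tu, which indicate lysis.

The evidence is limited and detection varies by strain, so predict only a direction and check it in independent cultures. Long incubations or concentrated growth medium can give positive controls.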